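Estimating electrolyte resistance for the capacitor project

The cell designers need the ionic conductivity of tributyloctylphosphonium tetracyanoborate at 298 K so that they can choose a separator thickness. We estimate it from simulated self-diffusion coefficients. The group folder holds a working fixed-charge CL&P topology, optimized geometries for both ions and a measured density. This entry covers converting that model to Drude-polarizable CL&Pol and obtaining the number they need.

The estimate inherits any error in diffusion, so settle the anion charges first. Conventional CHELPG charges can make tetracyanoborate aggregate once it is polarizable, slowing both ions roughly four- to sevenfold even if the fixed-charge model behaves well.

1. Export the optimized anion's wavefunction and calculate atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn. Keep the corrected values. ADCH partitions the electron density, avoiding a potential fit that may poorly constrain the buried boron and carbons.
2. Average equivalent atoms and impose q_B + 4q_C + 4q_N = −1. Do not scale the charges, because polarization will be explicit.
3. Enter them before adding Drude particles, so that each core and its Drude sum to the ADCH value.
4. Scale Lennard-Jones well depths for cation–anion pairs only, and confirm this in the generated coefficients. Scaling like-ion pairs too lowers the density and makes diffusion about ten to twenty times too fast.
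5. Compare the anion–anion radial distribution function with the fixed-charge one, because growing close contacts reveal aggregation.
6. Check density and diffusion against experiment. Without diffusion data, check the ranking against a related liquid of known viscosity. Trends between cations are insufficient, since they can survive faulty charges.
7. If the liquid is clustered and slow, rerun with only the anion charges changed to isolate their effect. If it is too light and fast, revisit step 4.
8. Calculate the Nernst–Einstein conductivity, σ = Ne²(D₊ + D₋)/(Vk_BT), for N ion pairs in volume V. Tell the designers that this neglects correlated motion and usually overestimates conductivity.

Support for this charge choice is limited to two phosphonium tetracyanoborates at 298 K, and the mechanism is unproven. Repeat steps 5 and 6 for every new salt or temperature.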